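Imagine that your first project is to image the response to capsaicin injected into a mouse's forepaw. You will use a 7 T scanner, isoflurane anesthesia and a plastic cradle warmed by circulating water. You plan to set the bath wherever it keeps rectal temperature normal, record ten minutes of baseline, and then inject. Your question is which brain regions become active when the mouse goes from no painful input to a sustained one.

Your temperature trace comes from a sensor deep in the animal, while the heat enters at its belly. The two places can differ greatly. With the trace normal, contact above the pipes can reach 45 °C or more, and the back sits around 35 °C. We do not know whether that changes the capsaicin response, but you cannot assume a painless baseline.

So lift the mouse onto a grid, inside a chamber with independently heated floor and shell. Make the air 36.0 °C, and keep rectum, back and belly at 36.3 ± 0.5 °C. That takes the hot spot away.

What about the cradle you already own? If its water exceeds about 38 °C, calibrate thin fiber-optic probes in the magnet and, in a few mice with stable core temperatures, measure several belly sites right on top of the pipes. If all are within 2 °C of rectal, keep it. If they are somewhat higher, warm the surroundings, cool the water and remeasure. If even one reaches about 40 °C, use the chamber.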